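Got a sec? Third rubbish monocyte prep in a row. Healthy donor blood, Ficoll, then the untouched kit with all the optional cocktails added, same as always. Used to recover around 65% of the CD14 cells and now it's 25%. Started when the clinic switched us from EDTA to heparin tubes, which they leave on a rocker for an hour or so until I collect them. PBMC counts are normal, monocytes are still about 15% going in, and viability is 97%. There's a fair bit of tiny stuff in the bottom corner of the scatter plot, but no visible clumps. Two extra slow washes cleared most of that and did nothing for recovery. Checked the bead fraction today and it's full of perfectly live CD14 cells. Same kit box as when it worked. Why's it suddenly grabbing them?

My best bet is that platelets are coating your monocytes, and the optional platelet removal cocktail is dragging both onto the beads. Heparin leaves calcium available, so platelets activated during that hour of rocking can bind monocytes through P-selectin, which EDTA was preventing. Slow washes remove free platelets, probably your tiny events, but leave bound ones attached, which explains why recovery didn't improve.

On the next prep, split the PBMCs and run the kit with and without the platelet cocktail. Also stain the input and bead fraction for CD14 and CD41, or CD42b if the cocktail blocks your CD41 antibody. Platelet-positive monocytes on the beads, plus restored recovery without the cocktail, would settle it. Check the datasheet too, because if the main cocktail also targets platelets, omitting the extra one won't be enough.

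The best lasting fix is to get EDTA tubes back, even if you supply them yourself, and a paired tube from the same donor makes an ideal control. ACD or citrate is the next choice. Ask for tubes to be inverted gently, then left upright at room temperature, and collect them as soon as you can.

If you're stuck with heparin, add EDTA to about 5 mM as early as possible and keep 2 mM in calcium-free washes, though this may not detach everything. Drop the platelet cocktail and clear free platelets with your slow spins, around 120 g for 10 minutes with the brake off. The rescued monocytes may still carry platelets, which can alter cytokine and RNA readouts, so be careful comparing them with your old EDTA preps.

If the captured monocytes turn out to be platelet-negative, the next suspect is nonspecific bead binding by activated cells. Add Fc block if the kit lacks it, and keep strictly to the recommended temperature and incubation times. If you need cells urgently and can accept antibody on them, CD14 positive selection should get your yield back either way.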